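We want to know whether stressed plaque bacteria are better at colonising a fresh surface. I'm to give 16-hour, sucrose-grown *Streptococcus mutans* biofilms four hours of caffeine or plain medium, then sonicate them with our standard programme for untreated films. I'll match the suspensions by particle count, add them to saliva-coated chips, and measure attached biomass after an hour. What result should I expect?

Matching by count assumes that particles hold equal amounts in both suspensions. Wherever units join up, a counter sees fewer of them and each carries more material. I remember that RNA-coated magnetic beads cluster in pure water, probably linked by their RNA. The clusters are easier to catch than lone beads, which flatters the separator being tested.

My bacteria would be the beads, and the chip the collector. If the caffeine suspension contains clusters, equal particle counts will deliver more cells, and each attachment will deposit more biomass. I might well see greater colonisation without any individual cell being better at it.

The beads can't tell me which suspension will be lumpy, but that much is known for *S. mutans*. Four hours of caffeine can toughen an established film so that a control-tested programme leaves large aggregates. The likely reason is that the lectin GbpC anchors cells to existing glucans.

I'll therefore tune sonication on caffeine films, starting around twelve cycles of 10 seconds on and 10 off in an ice-cold cup horn, and trying shorter and longer runs. Both groups will get the shortest that yields singles and pairs under the microscope. Once I've confirmed that it spares control viability, I can match the inocula.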